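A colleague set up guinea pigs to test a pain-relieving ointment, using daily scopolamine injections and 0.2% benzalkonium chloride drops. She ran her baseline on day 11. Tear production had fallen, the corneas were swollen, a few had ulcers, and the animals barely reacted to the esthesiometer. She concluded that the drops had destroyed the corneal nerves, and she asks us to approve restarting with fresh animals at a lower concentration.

Judging the model at its first early reading is customary, but here it mistakes a passing phase for permanent denervation. On unchanged dosing, these numb corneas typically become hypersensitive by day 21. She should keep the cohort, with veterinary oversight and humane endpoints for worsening ulcers, and repeat the baseline then. Evidence for the exact day is sparse, so she should randomize only once sensitivity exceeds that of saline controls, swelling and ulcers have mostly cleared, and dryness persists. Both inducers must continue during ointment treatment.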